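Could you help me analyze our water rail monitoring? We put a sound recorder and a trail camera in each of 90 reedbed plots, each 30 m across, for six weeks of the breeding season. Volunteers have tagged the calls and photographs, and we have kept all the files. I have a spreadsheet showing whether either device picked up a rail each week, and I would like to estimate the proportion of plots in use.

Go back to the files before fitting anything. A recorder can pick up a real rail beyond your boundary, and a blurred moorhen can be tagged as a rail. A standard occupancy model accepts either as proof of use, which inflates the estimate. Merely separating the devices leaves that assumption intact.

Grade each file by fixed rules. A sharp photograph of a rail inside the plot is unambiguous. Doubtful photographs and unlocated calls are ambiguous, so the camera supplies both grades.

Make weekly binary records for each device and grade, s. Fit by MCMC, with plot use z ~ Bernoulli(ψ) and y_s ~ Bernoulli(z·p_s + (1−z)·f_s). Each record type has its own true detection probability p and false detection probability f. Fix f at zero for unambiguous photographs. They establish which plots were certainly used, letting the model separate the two rates.

Compare ψ with a refit in which every f is zero. If good photographs are scarce, vary the priors too. The model assumes independent devices given use, so check whether single encounters often trigger both.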